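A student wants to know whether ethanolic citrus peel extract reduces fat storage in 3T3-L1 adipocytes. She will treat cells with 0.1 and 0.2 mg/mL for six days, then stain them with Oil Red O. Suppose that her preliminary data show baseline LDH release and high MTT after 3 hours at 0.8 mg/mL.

Would weaker staining demonstrate reduced fat storage in healthy cells?

No, it could reflect injury. Some extracts damage membranes at doses below one that appears harmless, even with high MTT.

What should she measure first?

She should follow LDH release throughout the six days, across twofold dilutions spanning and extending well below her doses. She should also check for precipitation and add each dilution to lysate, switching to dye exclusion if the LDH signal falls.

Which doses can answer her question?

She should compare staining only at tested doses below the lowest one exceeding 10% of full-lysis release, after vehicle subtraction.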